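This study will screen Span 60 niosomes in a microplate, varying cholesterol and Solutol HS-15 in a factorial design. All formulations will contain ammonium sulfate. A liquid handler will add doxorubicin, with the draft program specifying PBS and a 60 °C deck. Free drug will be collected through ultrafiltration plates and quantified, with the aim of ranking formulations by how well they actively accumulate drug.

The primary loading condition will be amended to 60 minutes at room temperature in 0.1 M Tris, pH 9.0, with 0.1 mg/mL drug. For unextruded 45:45:10 vesicles assayed by pelleting, 60 °C reduces entrapment, by about half in Tris, likely through gradient leakage. A heated screen could therefore discard good candidates. Because our compositions range more widely, the centre and corner formulations will also be run at both temperatures in both buffers.

Apparent entrapment will be calculated as 100 × (1 − filtrate concentration/total concentration). Both concentrations will be measured before and after loading.

This value alone cannot establish active accumulation. Tris roughly doubles pelleted drug relative to PBS at room temperature, but much of the uptake persists without a gradient and may be bound or precipitated material, which a filter would also retain. Each formulation will therefore have a matched no-gradient well, and each plate will include vesicle-free wells.

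Formulations matched by either control, or losing total drug, will be flagged for possible binding, precipitation or degradation. The rest will advance in order of their margin over the no-gradient well.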